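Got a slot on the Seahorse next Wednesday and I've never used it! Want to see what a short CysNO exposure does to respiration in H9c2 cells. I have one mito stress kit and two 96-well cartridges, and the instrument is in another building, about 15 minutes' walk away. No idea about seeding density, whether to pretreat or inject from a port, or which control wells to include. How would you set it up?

I'd pretreat and wash out, then run a standard mito stress test. That measures lasting effects and avoids CysNO decaying in a warm port during calibration. Port injection is better for rapid, reversible inhibition, so save that for the second cartridge, with CysNO in A and the kit drugs in B to D.

- On Monday, seed about 10,000 cells per well in an XF cell plate, aiming for 80 to 90% confluence on Wednesday. Leave the four corners cell-free, and rest the plate for an hour at room temperature for even settling. Seed a second plate at 6,000 if you have one, and use whichever looks better.
- On Tuesday, hydrate a cartridge overnight at 37 °C without CO2, ideally beside the instrument.
- On Wednesday, supplement XF DMEM (pH 7.4) with 10 mM glucose, 1 mM pyruvate and 2 mM glutamine. Carry the cells over in a warm insulated box and do all treatments there.
- Make CysNO just before use, keep it dark on ice, and check its concentration at 338 nm. Treat for 20 minutes in assay medium, wash twice, and leave in 180 µL for 45 minutes at 37 °C without CO2 while the cartridge calibrates.
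- Load 20, 22 and 25 µL of 10× stocks in ports A to C, giving 1.5 µM oligomycin, 1 µM FCCP and 0.5 µM rotenone/antimycin A. Use the default three measurements per stage.

Run six to eight wells each of untreated cells, neutralized vehicle, and 10, 50, 200 and 500 µM CysNO, plus cysteine and nitrite controls matching the top dose. Use spare untreated wells to try 0.5 and 2 µM FCCP, since the wrong dose underestimates maximal respiration. Kits normally contain six single-use pouches, so yours should cover both runs.

Look for a basal OCR of roughly 20 to 160 pmol/min and a clear rise with FCCP. Count stained nuclei afterwards, so that cell loss doesn't pass for respiratory inhibition.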